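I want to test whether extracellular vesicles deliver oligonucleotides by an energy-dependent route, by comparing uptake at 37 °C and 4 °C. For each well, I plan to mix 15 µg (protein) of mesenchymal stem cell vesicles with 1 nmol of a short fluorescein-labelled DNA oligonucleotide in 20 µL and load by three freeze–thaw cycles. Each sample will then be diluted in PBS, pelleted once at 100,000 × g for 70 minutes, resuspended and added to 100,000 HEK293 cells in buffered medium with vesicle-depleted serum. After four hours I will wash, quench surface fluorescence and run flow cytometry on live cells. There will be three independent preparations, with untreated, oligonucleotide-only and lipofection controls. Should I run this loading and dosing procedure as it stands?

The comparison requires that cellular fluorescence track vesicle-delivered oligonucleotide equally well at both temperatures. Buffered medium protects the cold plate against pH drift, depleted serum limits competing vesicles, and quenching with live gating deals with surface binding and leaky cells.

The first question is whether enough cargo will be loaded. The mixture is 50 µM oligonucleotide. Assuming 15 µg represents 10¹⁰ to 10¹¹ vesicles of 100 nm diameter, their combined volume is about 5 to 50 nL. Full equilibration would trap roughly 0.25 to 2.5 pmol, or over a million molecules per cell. This is a best case, and it holds only if the vesicles make it from the loading tube to the well. Between the two lies an ultracentrifugation of just 15 µg of protein, with no visible pellet to guide aspiration and plenty of tube wall to adsorb it. None of the controls follows the vesicles through that step. Two nearly blank readings could thus be mistaken for absent or temperature-independent delivery.

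Principles identify this weak point without saying how serious it is. That knowledge is empirical, and rests on a narrow base: re-pelleting amounts this small tends to cost nearly the whole loaded signal, perhaps mainly because the vesicles are not retrieved. It is easily tested by attaching pelleted and unpelleted material to aldehyde/sulfate latex beads and seeing whether the pelleted sample still lights them up.

I would not run the procedure as it stands. Keep the quantities and freeze–thaw cycles, using culture medium for loading, but transfer the unwashed mixture straight to the cells in 250 µL total. Most of the DNA will remain free, so the oligonucleotide-only control must contain the identical 4 µM at 37 °C and at 4 °C. Subtract each control from its corresponding vesicle sample before judging the effect of cooling.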